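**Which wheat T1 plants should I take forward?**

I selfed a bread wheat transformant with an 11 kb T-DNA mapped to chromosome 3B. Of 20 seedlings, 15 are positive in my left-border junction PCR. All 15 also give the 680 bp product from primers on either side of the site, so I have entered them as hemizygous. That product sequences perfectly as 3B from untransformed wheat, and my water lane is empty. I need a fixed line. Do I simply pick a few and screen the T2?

Entering all 15 as hemizygous may mislabel the very plants you want. In a homozygote, both 3B copies are too long to amplify, so the primers may make a same-sized product from 3A or 3D. Untransformed wheat conceals this because its perfectly matched 3B template outcompetes the others, and water has no template at all. The decisive test is to **sequence the 680 bp band from the carriers themselves**.

1. Align the 3B region with its homeologs and any paralogs. Primers should end on distinguishing bases at their 3' ends and enclose further diagnostic differences.
2. Try the right-border junction too, and record whether it fails.
3. Check segregation. With disomic inheritance, a third of carriers should be homozygous. The probability of none among n is (2/3)^n, about 0.2% for your 15.
4. Keep your calls provisional while you compare each carrier's flanking read with 3A, 3B, 3D and the genomic part of your junction product. A 3B match supports hemizygosity. Consistent 3A or 3D bases indicate a probable homozygote.
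5. If any reads are off target, redesign with more 3' mismatches to the homeologs, moving outward if necessary. Suspected homozygotes should lose the band while hemizygous siblings keep it. Save one homozygote as a negative control.
6. If all reads are 3B and you still have no homozygotes, suspect an abnormal insertion. A lethal deletion or rearrangement is plausible but unproven. A failed junction may be a warning, though evidence for that link is thin. Favor another event, and do not assume Mendelian ratios for this one.

Before committing to a plant, run the junction PCR on about 16 of its unselected selfed offspring. A homozygote gives no negatives, whereas a normal hemizygote gives at least one 99% of the time. Marker resistance cannot replace this if other insertions may be present.

Once a confirmed homozygote gives no flanking band under your conditions, you can drop the extra sequencing.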